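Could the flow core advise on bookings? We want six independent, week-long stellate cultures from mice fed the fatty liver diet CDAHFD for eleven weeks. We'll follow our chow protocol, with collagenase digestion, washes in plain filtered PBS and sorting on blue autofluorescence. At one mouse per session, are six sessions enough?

That count assumes that a diseased organ starts out as clean as a healthy one. When bacteria are inside the tissue, they bypass every filter, and each repeat brings in a fresh supply. CDAHFD livers probably receive them from the gut, and their preparations can be contaminated time after time while chow ones stay clean. Six sessions could leave you with no cultures, and spare bookings wouldn't help.

Supplement all buffers from digestion onward, including our sorting buffer, with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, and continue antibiotics in culture. Book a pilot with one diet mouse, an identically treated chow mouse and a buffer-only well. We'll also set a green gate against chow, since blue alone may mix ordinary stellate cells with fragile, droplet-rich ones that appear to be an enlarged form. Confirm the six sessions once the pilot passes a week of daily inspection.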